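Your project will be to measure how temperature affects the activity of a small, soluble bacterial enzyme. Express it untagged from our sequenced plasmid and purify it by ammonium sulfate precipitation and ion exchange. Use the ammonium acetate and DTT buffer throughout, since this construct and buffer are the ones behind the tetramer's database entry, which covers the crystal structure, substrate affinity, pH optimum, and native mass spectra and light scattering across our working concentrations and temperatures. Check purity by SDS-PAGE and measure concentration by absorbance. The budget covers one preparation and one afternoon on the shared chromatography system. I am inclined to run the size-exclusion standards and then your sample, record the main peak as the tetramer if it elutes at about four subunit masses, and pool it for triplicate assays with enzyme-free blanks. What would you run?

A peak at four subunit masses does not by itself prove a tetramer, because elution depends on shape as well as mass. An elongated smaller assembly or an exchanging mixture could run in the same place. Here, though, native mass spectra and light scattering already establish the tetramer for this construct, in this buffer, across our concentrations and temperatures. The column only has to show that our preparation behaves as expected, so another mass measurement would buy very little. The same evidence makes dissociation an unlikely explanation for any change in activity on warming.

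A host protein of similar size could share the peak, but a substantial contaminant would probably show on SDS-PAGE. Aggregates should elute earlier, and the enzyme-free blanks cover substrate breakdown at higher temperatures. An error in the absorbance reading would scale all rates from our single preparation equally and leave the shape of the curve intact.

I am less sure that temperature will be the only thing changing in the assay. Ammonium acetate buffers weakly near neutrality, and ammonium becomes more acidic on warming, so the pH could move by several tenths across a wide series. The resulting change in rate would look like a direct temperature effect, and neither blanks nor triplicates would separate the two. It may be negligible if our pH optimum is broad, and checking uses no enzyme or column time.

I would run the standards and then the sample, record the main peak as the tetramer if it elutes where expected, and pool it for the triplicate assays and blanks. Beforehand, I would have the student measure the assay mixture's pH at each temperature and adjust it with acetic acid or ammonia wherever it has drifted from our working value.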